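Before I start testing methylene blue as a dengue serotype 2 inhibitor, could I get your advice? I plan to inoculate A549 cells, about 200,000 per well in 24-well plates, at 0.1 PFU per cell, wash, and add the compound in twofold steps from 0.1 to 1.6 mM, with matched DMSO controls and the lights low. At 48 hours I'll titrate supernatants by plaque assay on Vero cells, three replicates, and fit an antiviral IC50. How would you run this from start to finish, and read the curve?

The infection setup sounds sensible, but I'm stuck on the doses. Your range is 100 to 1,600 µM, and methylene blue typically harms cultured cells at roughly micromolar to tens of micromolar levels over two days. Low light limits photodamage, but the dye still accumulates in cells and redox cycles in the dark. So even your lowest dose will probably injure the A549 cells badly, and dying cells make little virus. DMSO controls won't reveal that. I'd expect titres near the floor throughout, with no interpretable IC50.

I'd first expose uninfected cells for 48 hours to about 0.01 to 100 µM and find the CC50, using cell counts because the dye interferes with colorimetric and redox assays. Then infect as planned at doses leaving about 90% viability, with parallel viability wells. Keep the plaque assays dim too, since carried-over dye can photoinactivate virus. Fit yield relative to DMSO against log dose.

Drop the millimolar series, and call the compound antiviral only if its IC50 lies well below its CC50, ideally tenfold or more.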